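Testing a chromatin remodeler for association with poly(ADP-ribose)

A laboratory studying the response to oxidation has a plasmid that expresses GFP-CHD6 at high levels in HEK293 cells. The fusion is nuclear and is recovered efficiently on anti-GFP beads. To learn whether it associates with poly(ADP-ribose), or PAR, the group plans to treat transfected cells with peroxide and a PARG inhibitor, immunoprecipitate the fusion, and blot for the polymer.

This design invites a false negative, because excess CHD6 strongly suppresses peroxide-induced PAR, probably by altering antioxidant defenses. Inhibiting PARG cannot preserve polymer that was never made.

First compare total PAR in cells expressing GFP-CHD6 or GFP alone, using 5 µM PARG inhibitor with and without 1 mM peroxide for one hour. If induction collapses, supply the polymer on beads.

1. Lyse unstressed cells separately expressing GFP-CHD6, GFP, or the known binder GFP-CHD4 in cold 1% NP-40 buffer with protease, PARP and PARG inhibitors. Sonicate briefly and clarify.
2. Load streptavidin-agarose with 50 µL of 10 µM biotin-PAR or free biotin for 30 minutes at 4°C.
3. Quench with 80 µM biotin for 15 minutes and wash twice.
4. Rotate 2 mg of extract with 5 µL of packed beads for two hours at 4°C.
5. Wash, elute in hot SDS sample buffer, and blot inputs and eluates for GFP.

Association is supported when both fusions bind only the PAR beads and GFP binds neither. Establishing direct binding requires purified protein.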